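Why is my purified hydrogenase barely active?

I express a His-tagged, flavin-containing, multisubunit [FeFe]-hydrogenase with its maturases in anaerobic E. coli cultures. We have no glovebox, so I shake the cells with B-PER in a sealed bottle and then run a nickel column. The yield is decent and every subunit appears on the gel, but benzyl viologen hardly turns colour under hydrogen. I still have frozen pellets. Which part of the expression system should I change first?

Leave expression alone until you have sonicated a pellet in buffer containing dithiothreitol (DTT) and flavin mononucleotide (FMN). A detergent protocol can leave such a complex easy to purify but with only a few percent of the activity, and a gel will not reveal this. You can recover active enzyme by sonication without a glovebox.

1. Saturate every buffer with nitrogen. Flush the pellet, suspension and extract with argon.
2. For each litre of culture, resuspend in about 10 mL of 50 mM Tris-HCl at pH 7.5, 150 mM NaCl, 25 mM imidazole, 1 mM DTT and 2 mM FMN. Add lysozyme and DNase I.
3. Sonicate under argon at about 20% amplitude, 5 seconds on and 5 seconds off. Keep the tip submerged and the sample below 10 °C in ice water. Give 50 mL about 20 minutes of pulses over 40 minutes, stopping when released protein or activity plateaus.
4. Spin in sealed tubes at 20,000 × g for 20 minutes at 4 °C. Load promptly onto nickel resin equilibrated in the same buffer without FMN.
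5. Measure activity per milligram in extract and eluate. Follow benzyl viologen at 578 nm and 37 °C in hydrogen-saturated buffer against a nitrogen-saturated control, starting with about 20 µg of purified enzyme.
6. Confirm with hydrogen evolution from reduced methyl viologen. Neither assay demonstrates activity with physiological partners.

This advice rests on one enzyme, and the damage could come from detergent, oxidation or cofactor loss, so change the buffer and the lysis together. To test detergent on your own complex, split a pellet and match the additives.

Some other [FeFe]-hydrogenases reportedly decay faster without fresh dithionite. Check that your resin tolerates it, then try buffers with and without it.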